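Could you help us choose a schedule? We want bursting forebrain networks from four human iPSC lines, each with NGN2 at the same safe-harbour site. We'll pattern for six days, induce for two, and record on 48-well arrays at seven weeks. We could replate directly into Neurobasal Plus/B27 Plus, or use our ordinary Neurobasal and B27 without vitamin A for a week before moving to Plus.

Differences in transgene position often trouble work across lines, but your shared insertion site removes that concern.

Think instead about how old the cells are when the long-term medium arrives. Just after induction, neurons are still working out where in the nervous system they belong, and a supplement can supply an answer that you didn't intend.

With Plus, that answer happens to be posterior. Immediate exposure raises HOXA1 and cuts TBR1 in spite of your patterning, with retinoids the unproven suspect. The electrodes would still pick up spikes, and you would attribute them to forebrain neurons.

Go with your second schedule. Leave the patterning before doxycycline, replate in the vitamin A-free medium, replace 70% on day two and all of it on day five, and change to Plus on day seven. You needn't expect to sacrifice activity, as the delayed switch gives higher firing than immediate Plus, though the evidence comes from few lines. Verify FOXG1 and TBR1 in all four at two weeks.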